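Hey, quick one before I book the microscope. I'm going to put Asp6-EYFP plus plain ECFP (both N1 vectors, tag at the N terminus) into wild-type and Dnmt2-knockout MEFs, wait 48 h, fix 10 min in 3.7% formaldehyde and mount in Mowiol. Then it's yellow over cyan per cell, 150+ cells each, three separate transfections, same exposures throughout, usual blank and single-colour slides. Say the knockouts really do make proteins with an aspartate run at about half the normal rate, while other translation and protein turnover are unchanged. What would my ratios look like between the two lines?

You'd expect the knockout ratio to be about half the wild-type one. With turnover unchanged, halving synthesis halves the amount of Asp6-EYFP, whether or not it has reached steady state by 48 hours, and ECFP carries on as normal.

What could undo that is the two lines taking up DNA differently, since your colours are on separate plasmids. But to shift the ratio, one line would have to favour one plasmid over the other, and these are nearly identical vectors with the same promoter, delivered in the same mix. Overall uptake cancels when you divide by cyan. Uneven delivery to individual cells just adds scatter, which 150+ cells and three transfections should handle comfortably.

So the simple expectation holds. With background subtracted and no saturated pixels, set wild type to 1 and the knockouts should centre near 0.5. Individual cells will probably overlap between lines, but the medians should sit roughly twofold apart in each transfection.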